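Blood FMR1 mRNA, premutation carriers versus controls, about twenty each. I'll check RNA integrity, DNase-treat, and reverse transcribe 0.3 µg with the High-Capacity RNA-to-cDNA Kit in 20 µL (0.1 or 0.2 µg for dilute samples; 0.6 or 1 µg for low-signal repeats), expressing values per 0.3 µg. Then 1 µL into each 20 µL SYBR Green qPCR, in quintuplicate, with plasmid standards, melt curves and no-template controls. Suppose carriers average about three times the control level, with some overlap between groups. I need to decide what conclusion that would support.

RNA input spans tenfold, and rescaling assumes that cDNA yield stays proportional. Even 1 µg is within the kit's 2 µg capacity, 0.1 µg is ample, and the reverse transcription mix is always just 5% of the qPCR. Slight saturation could understate the low-signal repeats, probably mostly controls. But creating a threefold gap would require severalfold errors across much of one group, which is implausible within this working range.

The result would support roughly threefold higher average FMR1 mRNA in carriers' blood, to be reported with a confidence interval calculated across donors. The overlap is compatible with that group difference, but means that expression alone cannot classify individuals.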